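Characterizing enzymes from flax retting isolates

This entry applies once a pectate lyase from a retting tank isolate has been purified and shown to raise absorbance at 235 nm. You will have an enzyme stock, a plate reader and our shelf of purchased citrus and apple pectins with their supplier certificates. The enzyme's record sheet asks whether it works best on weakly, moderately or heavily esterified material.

The customary plot of rate against labeled degree of methylation (DM) can mislead, because chain length also differs between bottles and sometimes predicts activity better.

1. Determine number-average molecular weight (Mn) by size-exclusion chromatography against pullulan. A fragmented, heavily esterified product can imitate a liking for esters.
2. Calculate DM as moles of methanol released by saponification per 100 moles of galacturonic acid, since certificates can be wrong.
3. Select pectins of similarly high Mn at roughly 0, 55 and 80% DM. Matching removes the need to correct for size, whose influence varies by enzyme.
4. Record initial rates at pH 8 with 1 mM calcium, using substrate concentrations (S) from 0.01 to 2 mg/mL. Methylation often affects Km much more than Vmax, so rankings can disappear or flip as S rises.
5. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km. Without a plateau, enter only the initial slope, because the separate constants are undetermined.
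6. List Mn and concentration beside any preference, so that others can interpret it.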